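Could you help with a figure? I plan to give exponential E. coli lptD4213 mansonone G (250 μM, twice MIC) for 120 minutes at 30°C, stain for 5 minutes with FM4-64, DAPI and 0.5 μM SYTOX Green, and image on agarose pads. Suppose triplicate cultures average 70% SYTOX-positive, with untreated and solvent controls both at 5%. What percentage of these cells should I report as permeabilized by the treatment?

SYTOX Green becomes brightly fluorescent when it reaches nucleic acids, which in E. coli requires crossing both membranes. The first question is therefore whether the leaky outer membrane of lptD4213 could admit the dye without any drug-induced damage. The inner membrane should still exclude it, and the controls confirm this: the same strain, stained and mounted in the same way, is only 5% positive, with nothing added by the solvent.

A second possibility is optical interference, since mansonone G is a coloured quinone used at a fairly high concentration. To create false positives, it would have to rival the brightness of DNA-bound SYTOX. Quinones of this kind are generally weak emitters, and absorption across a cell about a micrometre thick should be slight. Substantial interference is unlikely, and the existing images can show whether the green signal coincides with the DAPI-stained nucleoids.

Finally, cells that have lysed completely will be missing from the count. Extensive lysis would make the result an underestimate of damage to the starting population, but the figure concerns cells imaged at 120 minutes. Counting these by their FM4-64 outlines gives a suitable denominator.

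The figure should show 70% SYTOX-positive, or permeabilized, cells after treatment beside 5% in each control. The share attributable to treatment is about 65% of the cells scored, best written as an increase of 65 percentage points. Normalizing to cells that would otherwise have remained negative gives (70 − 5)/(100 − 5), or about 68%, which should be labelled as such if used. The legend should specify 250 μM mansonone G for 120 minutes at 30°C, since this endpoint establishes permeabilization under those conditions without showing whether the membrane is the primary target.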